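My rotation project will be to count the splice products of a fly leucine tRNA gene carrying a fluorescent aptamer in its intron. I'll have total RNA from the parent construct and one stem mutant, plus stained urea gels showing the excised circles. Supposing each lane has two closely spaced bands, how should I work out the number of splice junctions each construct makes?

Count junctions by sequence. The Broccoli-tagged leucine reporter gives doublets with no alternative junction detected, and nobody knows why, so two bands needn't mean two splice sites.

For both constructs, reverse transcribe, amplify across the junction with outward-facing primers, and align the reads to the matching precursor. Bulk reads may represent just one band, so test each, first trying excision and separate sequencing. Matching reads won't prove two intact circles, because nicked circles or carry-over give the same junction. Report the junctions you detect, and assign them only to bands you have tested.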